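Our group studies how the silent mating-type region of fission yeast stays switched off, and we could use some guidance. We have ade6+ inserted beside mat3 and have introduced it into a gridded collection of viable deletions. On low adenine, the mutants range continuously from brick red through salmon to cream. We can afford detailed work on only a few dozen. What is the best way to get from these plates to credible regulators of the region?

Your shades arise because cells short of Ade6 accumulate an intermediate that becomes red pigment. Derepression relieves that block, so colonies both fade and become able to grow without added adenine. Deletions may also change pigmentation by unrelated routes, although this is unproven as a cause of poor hit lists.

For a pericentromeric reporter, either trait reveals major defects, but moderate growth carries roughly four times the concentration of known silencing genes that moderate colour does. That has not been established for your insertion, so this plan begins with growth and includes a local test.

First, pin the collection in quadruplicate on PMG containing every needed supplement except adenine. Add wild type, a strong mutant and a mutant known to be mild at your locus, since centromeric controls may behave differently there. Make an adenine-supplemented replica to spot poor growers.

Next, incubate at 32°C for around five days, adjusting until the mild mutant stands apart from wild type. Divide colony sizes into strong, intermediate, slightly increased and unchanged. Carry forward both upper groups in full. A strain need not look paler to qualify, and salmon colonies get no reserved places.

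Then grade your existing colour plates into four groups too. In each group of each readout, count known mating-type silencing genes and divide by the number of strains. Compare the intermediate groups especially, to see whether growth wins at mat3. Lengthen the list until known genes cease to appear, and confirm that mild ones are present.

Finally, use PCR to verify the deletions in candidates and in known regulators that scored negative. Measure native transcripts from the silent region by RT-qPCR, with a doubling as your provisional threshold. Where they do not rise, test ura4+ at the same position to see whether the effect is peculiar to adenine.

Very weak regulators may still be overlooked, and this design covers neither essential genes nor increased repression.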